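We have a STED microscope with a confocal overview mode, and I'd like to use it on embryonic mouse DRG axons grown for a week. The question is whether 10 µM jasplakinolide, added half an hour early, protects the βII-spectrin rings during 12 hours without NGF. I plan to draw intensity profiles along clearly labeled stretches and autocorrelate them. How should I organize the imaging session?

Choose your distal axons from a βIII-tubulin co-stain before you look at spectrin. Under this treatment, these neurons keep their roughly 190 nm repeat, but some tubulin-positive stretches lose spectrin staining. Twelve hours of NGF withdrawal alone lowers periodicity with no loss of coverage. Profiles drawn only on clear labeling will skip the bare stretches on STED just as they would on STORM.

Start with two-channel overviews of the chosen axons. Binarize them, thin the tubulin to centerlines, and register those to the spectrin image. Divide the centerline length bearing spectrin by the full length to get coverage. Make sure that tubulin continues through each gap and hasn't left the focal plane.

Then switch to STED and autocorrelate the profiles, averaging per axon and subtracting the trough near 95 nm from the peak near 190 nm. Say how you dealt with blank profiles, because including them blends absence with disorder.

Image drug and vehicle cultures, both fed and deprived, at identical settings, and give coverage and periodicity a panel each.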